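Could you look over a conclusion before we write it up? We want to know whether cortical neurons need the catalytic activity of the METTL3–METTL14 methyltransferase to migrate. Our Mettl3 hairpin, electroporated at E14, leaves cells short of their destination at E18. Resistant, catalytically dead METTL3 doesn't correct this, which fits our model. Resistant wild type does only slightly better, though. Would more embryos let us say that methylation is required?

Positions like these reflect how much working enzyme each neuron rebuilds, which depends on added METTL3 finding METTL14. If free METTL14 is scarce, even wild type may fail, although your hairpin never targeted the partner. The dead mutant's failure then tells you nothing about catalysis, and more embryos won't fix that. Nor have you shown that the hairpin is off-target.

I would proceed in this order.

1. Establish a working rescue. Alongside a non-targeting control, combine the hairpin with vector, wild-type METTL3, METTL14, or both, on matching promoters. Look for a return to control positioning.
2. Holding METTL14 constant, find the lowest METTL3 dose that rescues completely. Check METTL14 and the pair without knockdown for effects of their own.
3. Blot soluble and total METTL3 with and without METTL14. Partner shortage in your neurons is only a hypothesis, and stabilization would support it.
4. Only then substitute dead METTL3, keeping METTL14 present and soluble protein levels comparable.

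If the active pair rescues and the inactive pair does not, you can argue that migration requires catalysis.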